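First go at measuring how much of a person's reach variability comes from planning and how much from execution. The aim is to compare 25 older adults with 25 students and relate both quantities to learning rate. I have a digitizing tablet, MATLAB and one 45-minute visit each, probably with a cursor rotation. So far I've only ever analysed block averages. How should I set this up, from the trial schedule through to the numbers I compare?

I'd use a long series of reaches with small, changing rotations and fit a state-space model to each person. The two noises are separable because planning noise carries into later reaches, while execution noise directly affects only one.

1. Aim for 600 trials at about three seconds each, leaving time for instructions and breaks. Use quick 8 to 10 cm movements through one target with the hand hidden, and pilot the pace on older adults.

2. After 30 practice reaches, run 100 baseline trials with feedback, 100 without, and 400 with the rotation stepping by 1.5° every 8 to 12 trials within ±9°. No-feedback trials expose planning drift, and small steps discourage deliberate aiming, which differs with age.

3. Save full trajectories and take hand angle at peak speed. Subtract baseline bias and mark bad trials as missing. Don't smooth or detrend the trial series, since that alters the correlations you need.

4. Fit x(n+1) = A·x(n) − B·e(n) + planning noise, and y(n) = x(n) + execution noise. Here x is the plan, y is hand angle, A is retention and B is learning rate. The error e is hand angle plus rotation, or zero without feedback.

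5. Minimise the Kalman filter's negative log likelihood with fmincon from about 20 starts, keeping A and B between 0 and 1 and fitting log SDs. If many estimates hit bounds, switch to a hierarchical fit in Stan or JAGS.

6. Compare the two log SDs and B between groups, with confidence intervals. Then regress B on both log SDs plus group, so that age alone cannot create the relationship. Check movement speed as a covariate.

Constant noise is a reasonable assumption for rotations this small. If you switch to something like 45°, also try a two-rate model whose fast-state noise grows with that state's size, because planning noise can rise during early learning and be miscounted as execution noise.

Before recruiting, simulate and refit 50 people with values around A = 0.98, B = 0.15, planning SD 0.6° and execution SD 3°. Vary these independently to see whether fitting alone creates correlations. Your sample will reliably detect only group differences around 0.8 SD and overall correlations around 0.4.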